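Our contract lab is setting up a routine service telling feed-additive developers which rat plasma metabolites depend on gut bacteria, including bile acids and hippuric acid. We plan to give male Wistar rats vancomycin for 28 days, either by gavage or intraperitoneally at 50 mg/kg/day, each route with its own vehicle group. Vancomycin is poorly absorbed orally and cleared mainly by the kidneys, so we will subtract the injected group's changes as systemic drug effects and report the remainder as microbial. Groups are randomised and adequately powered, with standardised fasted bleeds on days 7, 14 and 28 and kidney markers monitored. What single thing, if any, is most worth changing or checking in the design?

The subtraction works only if injection reproduces the oral group's systemic exposure while leaving the gut bacteria undisturbed. Fasting, handling and drift with age are already covered by standardised bleeds, randomisation and route-matched vehicles, so those two assumptions are what need testing.

A 300 g rat receives 15 mg of vancomycin daily. Mainly renal clearance still allows a small share to enter the intestine through bile or across the gut wall. Taking 1% as an illustrative guess, 150 µg would enter roughly 10 to 15 g of gut contents each day, giving around 10 µg/g. Susceptible Gram-positive bacteria are inhibited at about 1 µg/ml. Binding to digesta would lower the free concentration, but poor absorption keeps the drug in the lumen, and dosing continues for four weeks. The injected group could therefore lose some of the very bacteria that make secondary bile acids and hippurate precursors. Subtraction would then erase true microbial effects.

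Systemic exposure is also mismatched. If a few percent of the oral dose is absorbed, while most of the injected dose is, the injected rats experience tens of times more circulating drug. Their changes would overstate any direct effect in the gavaged rats. Hippurate is especially vulnerable because it is cleared by renal tubular secretion, so a rise caused by kidney impairment would, once subtracted, exaggerate the apparent microbial fall. Kidney monitoring may flag injury, but it cannot make the exposures equal or detect changes in the gut.

The subtraction thus carries a substantial risk of misclassifying the metabolites clients most care about, in either direction, and should be dropped. The service should report oral vancomycin against its own vehicle, describing the results as dependent on vancomycin-sensitive bacteria. If the injected arm is kept as supporting evidence, its faecal community should first be compared with that of its vehicle group before any of its changes are called systemic.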